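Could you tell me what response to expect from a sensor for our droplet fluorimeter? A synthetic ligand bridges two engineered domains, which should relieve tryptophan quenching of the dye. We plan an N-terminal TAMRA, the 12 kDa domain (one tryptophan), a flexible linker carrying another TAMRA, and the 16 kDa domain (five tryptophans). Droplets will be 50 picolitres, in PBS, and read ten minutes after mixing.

Look at what sits near each dye, and ask whether the ligand can change it. Quenching by contact needs a quencher within reach, and it produces a response only to the extent that binding interrupts the contact. A molecule can be very dark and still be a poor sensor.

Your terminal dye adjoins the domain with little to quench it. It also shares a flexible chain with another dye, and the two may suppress each other in both states. That is a possible reason why a linker dye reduces the response of rapamycin sensors. I therefore suspect you'll see little brightening, and might blame the droplets or conclude that the ligand doesn't bind. I can't give a number for a new pair, but even a well-arranged rapamycin sensor gives only about 1.5-fold.

Begin instead with one N-terminal dye, preferably ATTO520, and put the five-tryptophan domain directly after it, beyond a spacer of about eight flexible residues. Leave the linker unlabelled. Two dyes benefit some antibody sensors, but added quenching pays only when binding removes it.

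Before making droplets, read equal sensor concentrations without ligand, at saturation, and in 7 M guanidine hydrochloride with 100 mM DTT. If denaturation brightens it greatly and ligand barely does, work on release and add no more quenchers.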